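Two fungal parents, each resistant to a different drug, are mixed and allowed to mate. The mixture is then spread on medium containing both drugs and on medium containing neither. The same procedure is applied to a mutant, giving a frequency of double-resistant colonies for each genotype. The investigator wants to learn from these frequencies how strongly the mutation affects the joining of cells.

Measure fusion microscopically alongside the counts. A colony requires pairing, fusion and outgrowth, so its frequency is proportional to their successive probabilities, p × f × g. Dividing mutant by wild type, with equal pairing, gives R = F × G. Counts alone cannot separate these factors, and where nuclei normally merge early, blocking karyogamy can lower G even in fungi that form dikaryons.

Obtain F from the fraction of joined pairs sharing one parent's fluorescent label, relative to wild type. Then G ≈ R/F. Verify this inferred outgrowth by following individual products.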